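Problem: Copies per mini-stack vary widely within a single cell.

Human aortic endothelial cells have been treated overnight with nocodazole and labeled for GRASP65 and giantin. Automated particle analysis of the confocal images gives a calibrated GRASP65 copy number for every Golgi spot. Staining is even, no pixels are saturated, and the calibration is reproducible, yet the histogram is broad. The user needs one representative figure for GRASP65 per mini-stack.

Likely cause: Some spots contain two mini-stacks. In endothelial cells, roughly half the objects left by nocodazole can be dimers. At about 1.2 μm long, they slip through generous size filters and may resist watershed splitting. If each stack holds the same amount, a dimer fraction f raises the mean per spot by a factor of 1 + f. With half paired, content comes out 1.5 times too high and the stack count a third too low. Switching to the median is unreliable, since it can sit in either group or between them.

Remedy:

1. Build masks from giantin, so that GRASP65 brightness does not determine the outlines. Leave adjoining pairs in one mask.
2. Record the long axis, L, and the integrated GRASP65 intensity minus background. Examine bent shapes by eye, as partners often join at an angle.
3. Determine the length of a lone stack, l, ideally from electron micrographs of identically treated cells. Start with 0.6 μm. Deconvolve or use size standards, because blur distorts length.
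4. Give every mask a count of n = max(1, round(L/l)). Anything from about 0.9 to 1.5 μm then counts twice. Higher counts should be uncommon and may signal overlap or incomplete dispersal.
5. Convert intensity to copies. For each cell, divide total copies by total n over the same masks. This is the step that removes the bias.
6. State the observed dimer fraction with the result.

Verification: Pairing has not been seen consistently across labs, so confirm it in a few of your cells by super-resolution or electron microscopy. The corrected value should approximate that from singles alone. If long objects are not about twice as bright, recheck their assignment and list the two groups separately. Short spots with double intensity may be pairs viewed end-on. Finally, repeat the calculation with other plausible thresholds and values of l, and give the range.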